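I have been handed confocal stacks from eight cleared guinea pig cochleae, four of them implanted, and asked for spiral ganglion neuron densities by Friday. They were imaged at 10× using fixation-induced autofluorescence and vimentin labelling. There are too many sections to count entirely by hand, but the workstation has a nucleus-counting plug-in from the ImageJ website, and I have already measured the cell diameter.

Entering the right cell size will not be enough. The plug-in is ITCN, which exists in two versions. The ImageJ website's copy reportedly has no threshold field and runs at 0.0, giving about 1.6 times a manual count, probably because it accepts weak intensity peaks as cells. If that field is missing here, I will install the UC Santa Barbara version and set it to 0.1.

Then I will adapt the starting settings, a 17 µm diameter and an 8.5 pixel minimum distance, to our pixel size. I will outline Rosenthal's canal in about five mid-modiolar sections per region, skipping electrode shadows. Density is 10,000 × count / area in µm². Unimplanted ears should average around 20, and a mean above 30 would send me back to the threshold.

If I am stuck with 0.0, multiplying by 0.63 gives a rough whole-cochlea estimate. That factor rests on little evidence, so I will have identical areas from every turn counted blind and prefer our own ratio of manual to automated totals. My report will state the source, threshold and any correction.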